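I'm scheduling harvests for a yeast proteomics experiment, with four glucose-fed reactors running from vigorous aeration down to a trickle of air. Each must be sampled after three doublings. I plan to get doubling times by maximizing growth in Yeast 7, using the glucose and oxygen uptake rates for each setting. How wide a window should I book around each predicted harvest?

A window centered on a prediction assumes the error could go either way. Your times come from a maximization, though, and if a network offers a spurious way around a shortage, the maximum includes it. That produces a one-sided error in the most deprived conditions.

With Yeast 7, this happens when glucose uptake is high relative to oxygen, even though both are specified. A loop through an unsupported mitochondrial aspartate transport reaction lifts predicted growth. Your low-air reactors would be harvested too early, and differences in elapsed generations could pass for effects of oxygen on the proteome.

Correct the times before choosing the margins. Set the bounds of that reaction, r_1117, to (0, 0) for all four settings and recalculate, taking three doublings as 2.08 divided by the specific growth rate. Then run replicate pilots at the two extremes. If only the low-air prediction is still too fast, minimize total flux at optimal growth and look for remaining loops with unsupported steps before altering ATP maintenance. Center the bookings on the corrected times, and let the spread among the pilots set their width.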